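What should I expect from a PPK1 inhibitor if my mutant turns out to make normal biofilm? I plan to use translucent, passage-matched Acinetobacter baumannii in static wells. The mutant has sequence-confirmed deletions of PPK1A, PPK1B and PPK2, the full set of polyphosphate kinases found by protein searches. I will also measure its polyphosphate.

Best answer: A knockout can understate an inhibitor's effect if it leaves behind a related enzyme that makes little product but controls the phenotype. With PPK1B alone removed, polyphosphate can drop while biofilm persists, whereas PPK1A loss can have the opposite effects. That split is unexplained and labs get mixed results, so check your own strain's biofilm, as you intend.

The trap needs a surviving copy, though, and your deletions leave none. A selective inhibitor has no kinase to block in the parent that you haven't already removed. Read the experiment in the ordinary way: if this mutant makes normal biofilm, expect little from PPK1 inhibition under those conditions.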